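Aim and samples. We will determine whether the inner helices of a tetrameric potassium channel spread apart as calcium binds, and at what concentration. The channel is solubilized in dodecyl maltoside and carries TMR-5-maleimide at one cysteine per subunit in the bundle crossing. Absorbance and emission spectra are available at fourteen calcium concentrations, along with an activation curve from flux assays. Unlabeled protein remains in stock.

Analysis. The primary readout will be homo-FRET anisotropy, titrated at 0.5 and 0.08 dye per subunit. A rise at heavy labeling will count as separation only if sparse anisotropy stays flat and mean lifetimes remain constant across samples. We will fit a sigmoid and compare its midpoint with activation.

A520/A554 will be fitted separately as an empirical state marker, because a rigid closed bundle may prevent short-tethered dyes from aligning, allowing more stacking upon opening. As this behavior is not established generally, known closed and open states will set the marker's direction.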